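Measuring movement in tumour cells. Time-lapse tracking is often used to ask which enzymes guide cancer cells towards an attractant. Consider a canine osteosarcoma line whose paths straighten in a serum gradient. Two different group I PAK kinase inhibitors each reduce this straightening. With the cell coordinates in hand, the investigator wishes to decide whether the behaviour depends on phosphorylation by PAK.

Concordant inhibitors can share an on-target gain of function: in fibroblasts, inhibited PAK seems to form a scaffold that overstimulates PI3K. Evidence elsewhere is inconsistent, and phospho-AKT falls in some cancer lines. Begin, therefore, by examining phospho-AKT, cortactin rings and spreading in your line.

Whatever the outcome, measure gradient-induced straightening under vehicle, PAK inhibition, PI3K inhibition and both, confirming each blockade. Rescue shows that the behaviour can proceed without PAK catalysis while PI3K is inhibited. A persisting deficit favours a direct role. If PI3K inhibition alone eliminates the response, the test cannot decide.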